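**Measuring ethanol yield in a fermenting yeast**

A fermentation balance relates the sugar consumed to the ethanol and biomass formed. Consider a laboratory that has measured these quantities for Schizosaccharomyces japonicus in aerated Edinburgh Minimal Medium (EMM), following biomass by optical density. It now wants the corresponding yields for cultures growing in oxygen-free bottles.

Most workers would first put an aerobic starter into the usual medium and treat rising turbidity as success. Yet reserves of lipid made in air permit several divisions, so the yields might describe a culture that is coming to a halt.

Hopanoids allow S. japonicus to grow anaerobically without a sterol supply, and in EMM at 37 °C its rate can be close to that in air. For undetermined reasons, however, EMM has not worked in every laboratory, and it must be checked locally.

After an aerobic overnight at 30 °C, grow an anaerobic preculture in the same medium, purged of oxygen, to the end of exponential phase. Transfer again and measure growth in the intended bottles at the working temperature. Test EMM and yeast extract with supplements (YES) under both atmospheres, using S. pombe to reveal oxygen entry.

Failure confined to anaerobic EMM calls for another medium. YES and buffered, supplemented yeast nitrogen base have both been tested, and the latter suits a carbon balance because its composition is defined.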